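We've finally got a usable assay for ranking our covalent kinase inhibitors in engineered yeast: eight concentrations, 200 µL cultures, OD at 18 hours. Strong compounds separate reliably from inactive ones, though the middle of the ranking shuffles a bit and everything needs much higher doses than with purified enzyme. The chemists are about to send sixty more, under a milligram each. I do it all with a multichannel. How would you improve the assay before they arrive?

I'd keep the format and make one main change, which is to test a strain with less drug efflux. Yeast pumps out many inhibitors, so this could cut your doses and make the ranking depend less on transport. Try your kinase in a pdr5 snq2 or pdr1 pdr3 deletion background, comparing about six existing compounds spanning the ranking. Deleting ERG6 can increase uptake too, but those cells grow and transform poorly. If a new strain isn't ready in time, use the current one. Some gap from purified enzyme will remain because of uptake and ATP competition.

For the shuffling, standardize the inoculum and check the read time. Start log-phase cells at the same low OD, around 0.01, and read before the vehicle wells plateau, since partly inhibited cultures catch up afterward. Run one growth curve to choose that time, or use area under the curve if your reader can incubate. Resuspend before reading, and fill the outer wells with medium if you see edge effects. Try defined medium if you use YPD, which can consume reactive compounds.

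Covalent inhibition can also fade within about a cell cycle in liquid, as with CMK, probably because cells make new kinase while free drug is lost. This doesn't hold everywhere, so check by spotting dilute cells on agar containing those six compounds at a few doses, with a DMSO control. If they work at much lower doses there, use agar to recheck compounds that are potent on enzyme but weak in liquid.

You should have enough material. At a molecular weight of 500, 0.5 mg makes 100 µL of 10 mM stock, and a threefold series from 100 µM uses only about 3 µL plus dead volume. Ask the chemists for DMSO stocks, make 100-fold concentrated dilution series in polypropylene plates, and freeze sealed copies. Transfer 2 µL per well with the multichannel, keeping DMSO at 1% throughout. I wouldn't move to 384 wells by hand.

Put vehicle and a reference inhibitor series on every plate, run everything on two separate days, and report IC50s relative to the reference. Treat overlapping compounds as ties, retesting only those that affect a chemistry decision. Finally, counterscreen hits against a strain that doesn't depend on your kinase, or one with the target cysteine mutated, to catch general electrophile toxicity.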